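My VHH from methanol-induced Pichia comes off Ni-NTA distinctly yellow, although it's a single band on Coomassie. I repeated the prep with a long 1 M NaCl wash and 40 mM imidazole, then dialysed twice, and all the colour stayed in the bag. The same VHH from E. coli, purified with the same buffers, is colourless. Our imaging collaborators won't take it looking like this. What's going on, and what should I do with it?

Your VHH has most likely picked up pigment from the culture. Methanol-grown Pichia cultures accumulate yellow-green material that can bind proteins tightly, survive salt and dialysis, and go unseen on Coomassie. Pigment aggregates too large to dialyse come next, followed by traces of a flavoprotein such as alcohol oxidase.

If the E. coli VHH binds well, send your collaborators that. To rescue the Pichia batch:

1. Scan both preps from 250 to 600 nm. A broad peak near 400 nm suggests pigment, while peaks near 375 and 450 nm suggest flavin. Either inflates A280.
2. Rebind a trial portion to Ni-NTA in 20 mM Tris, 150 mM NaCl, pH 8. Wash with 20 column volumes containing 1% LDAO (lauryldimethylamine N-oxide), then 30 without, and elute with 300 mM imidazole. This zwitterionic detergent probably loosens both hydrophobic and polar contacts. Triton X-100 won't substitute. If absorbance at 350 to 500 nm disappears and binding holds, treat the rest.
3. If colour remains, run some on Superdex 75, following 280 and 400 nm. If the colour separates, that is your cleanup. If it tracks the VHH, try cation exchange in 20 mM acetate, pH 4.5 to 5, with a gradient to 500 mM NaCl, since the pigments tend to be anionic. Hydrophobic interaction is the next choice.
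4. If all fail, check the intact mass for adducts. Covalent colour won't wash off, so remake the protein.

For another Pichia run, include the LDAO wash, use buffered minimal methanol medium, induce at 20 to 25 °C and harvest by 48 hours to limit pigment.

Before handing anything over, check binding and compare it with buffer in your collaborators' imaging channels, because a visibly colourless sample can still fluoresce. For live cells, check for residual LDAO too.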